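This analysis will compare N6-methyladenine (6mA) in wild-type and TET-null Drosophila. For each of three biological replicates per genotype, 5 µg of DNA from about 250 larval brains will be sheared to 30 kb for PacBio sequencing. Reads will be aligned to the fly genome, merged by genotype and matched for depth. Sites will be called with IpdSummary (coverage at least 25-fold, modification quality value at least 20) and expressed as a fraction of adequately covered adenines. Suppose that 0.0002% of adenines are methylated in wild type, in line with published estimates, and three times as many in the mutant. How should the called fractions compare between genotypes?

The first thing to compare is the size of your signal with the caller's error rate. You expect two methylated adenines per million in wild type and six in the mutant. A modification quality value of 20 corresponds to a nominal p-value of 0.01, allowing roughly 10,000 false calls per million unmethylated adenines. The real rate depends on how well the kinetic model fits, but even a hundredfold improvement would leave 100 false calls against two true ones. Recovering anything near threefold requires a background below about one per million.

Matching depth makes that background similar between genotypes, but it cannot cancel in a ratio because it is added to both sides. With an illustrative false-call rate of 0.1% and perfect detection, you would compare 1,002 with 1,006 calls per million. Detection will probably be worse, since a site methylated in only a few cells of your pooled brains barely shifts the average kinetics.

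Subtracting wild type won't rescue this either. Each sample is scored against kinetics predicted from the reference sequence, and the genotypes may also differ in sequence variants, DNA damage and run conditions. In the example above, a relative change in background of just 0.4% would equal the entire biological difference, and merging replicates would hide that variability.

I would therefore expect about the same called fraction in both genotypes, roughly 0.1–1% and almost entirely false, even with a true threefold increase. Neither similarity nor a modest difference would tell you whether TET affects 6mA. Sequence whole-genome-amplified DNA, which lacks the modification, at matched depth to measure the background. For the comparison itself, use isotope-dilution LC-MS/MS with digestion blanks and ideally axenic larvae, since traces of bacterial DNA matter at these levels.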